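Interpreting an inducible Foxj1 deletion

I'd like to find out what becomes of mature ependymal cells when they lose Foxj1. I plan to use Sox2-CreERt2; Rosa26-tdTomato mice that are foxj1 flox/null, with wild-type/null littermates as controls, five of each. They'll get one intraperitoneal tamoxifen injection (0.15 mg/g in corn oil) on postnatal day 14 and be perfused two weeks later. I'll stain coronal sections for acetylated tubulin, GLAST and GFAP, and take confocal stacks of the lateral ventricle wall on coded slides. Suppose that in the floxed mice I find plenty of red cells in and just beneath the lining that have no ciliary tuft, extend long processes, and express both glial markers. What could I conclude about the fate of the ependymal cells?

I picture myself as an ependymal cell on day 14. I express Sox2, so over the day or so after tamoxifen I turn red and may lose my remaining Foxj1 allele. The protein decays, and two weeks could well be enough for me to shed my cilia and change shape.

Now I picture my neighbour, a subventricular stem cell or astrocyte. It also expresses Sox2 and turns red at the same time. It already has long processes, GLAST and GFAP, and no tuft, and stem cells even reach into the lining. At perfusion it matches the description without having changed at all. Such cells are abundant here, so the controls will have plenty too.

Would an excess in the floxed mice settle it? I don't think so, because if I lose my cilia or die, my red neighbours can become reactive, multiply and fill the gap, giving the same picture.

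I could not conclude that ependymal cells become glia-like. Fewer tufted cells than in controls would support a need for Foxj1 in maintaining the ciliated lining, but would leave their fate open. To follow them I would use an ependymal-restricted driver such as Foxj1-CreERt2, whose knock-in can supply the null allele, verify shortly after induction that only multiciliated cells are labelled, and examine intermediate times for transition or death.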